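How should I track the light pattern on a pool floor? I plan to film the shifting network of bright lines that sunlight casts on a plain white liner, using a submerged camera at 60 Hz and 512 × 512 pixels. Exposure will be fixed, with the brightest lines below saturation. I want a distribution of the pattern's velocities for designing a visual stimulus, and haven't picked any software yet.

Best answer: Most people would warn about clipped highlights, but your exposure already avoids them. The harder problem is following a texture whose parts are nearly interchangeable and never hold their form. A small cutout of such a texture probably contains too little to identify it in the next frame, so the best match can lie in the wrong place.

For you, that would mean skipping from one bright junction to another. The distribution would gain a spurious fast tail, and your stimulus would be too jumpy. This happens when tracking rippling water itself. I suspect that it carries over to the light the ripples cast, but you should check.

Use a Kanade-Lucas-Tomasi tracker, and enlarge its window from the usual 31 pixels to about 129 × 129, so that it spans many cells of the network at the expense of local detail. Confine the search with one pyramid level. Permit a forward-backward discrepancy of about 8 pixels, since a tight tolerance may leave hardly any tracks. On a few seconds of footage, compare widths of 31, 65 and 129, noting survival and sudden skips, and go below 129 only if skips stay equally rare.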